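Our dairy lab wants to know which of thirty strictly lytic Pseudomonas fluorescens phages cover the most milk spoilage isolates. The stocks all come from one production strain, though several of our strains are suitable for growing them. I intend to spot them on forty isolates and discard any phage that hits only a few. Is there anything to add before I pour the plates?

Add a small check on the production strain before you throw anything away. Temperate Vibrio anguillarum phages can show a severalfold wider spot range when grown on a different host, with no change in genome and even when both hosts have matching annotated restriction-modification systems. Your phages are lytic and infect another genus, so they might behave differently, but a similar shift would have you discarding useful ones.

Take one plaque-purified phage, preferably one that looks narrow, and grow it in parallel on the production strain and one other. Match the titres at, say, 10^8 PFU/mL. Put 10 μL of each on all forty isolates in triplicate, using your normal medium, and keep two separate scores. Run dilutions and phage-free lysates of both hosts alongside, because clearing under a concentrated drop does not prove replication.

If the patterns diverge, regrow the collection on two hosts before ranking it. If they agree, screen your existing stocks, note their host, and give would-be discards a second host wherever that is cheap.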